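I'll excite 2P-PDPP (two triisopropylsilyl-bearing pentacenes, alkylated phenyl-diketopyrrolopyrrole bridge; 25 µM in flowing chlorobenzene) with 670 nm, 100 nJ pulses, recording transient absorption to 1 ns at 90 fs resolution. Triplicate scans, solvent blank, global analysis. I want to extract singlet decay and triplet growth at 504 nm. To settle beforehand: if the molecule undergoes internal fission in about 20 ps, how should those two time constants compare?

I start from what matching singlet decay to triplet growth assumes. The approach is familiar from acene films and simple dimers, and it relies on one singlet population feeding the triplets directly, with distinguishable spectra. In solution, assigning the process to a single molecule also requires that neighbours stay out of reach. Does this molecule meet those conditions?

At 25 µM, with a diffusion-limited rate constant of roughly 10¹⁰ M⁻¹ s⁻¹, I get one encounter every 4 µs or so. That is about 200,000 times slower than the proposed fission, so collisions cannot compete. Preformed aggregates would bypass diffusion, but they would need to hold a substantial share of the molecules. With bulky silyl groups, alkyl chains and a good aromatic solvent at this dilution, I think that is unlikely.

Next I wonder about the bridge, since diketopyrrolopyrrole is a chromophore itself and could introduce energy transfer or a charge-transfer intermediate. However, 670 nm addresses the lowest, pentacene-like absorption, to the red of the main phenyl-diketopyrrolopyrrole band. An intermediate would have to hold population for several picoseconds or more to delay the triplets noticeably. In moderately polar chlorobenzene, I think charge-transfer states are more likely to assist the coupling than to accumulate, and global analysis should expose a distinct spectrum if they do.

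Finally, 504 nm lies in the usual silylethynyl-pentacene triplet absorption, with some singlet absorption underneath. That overlap changes the amplitudes but not the underlying time constants. Likewise, making two triplets per singlet doubles the number formed without doubling the rate constant. I would include triplet-pair decay in the fit so that it does not make the rise look artificially short.

I therefore expect the two time constants to agree within fitting error, both at about 20 ps. Ordinary singlet decay takes nanoseconds and barely alters that figure, and both the 90 fs resolution and the 1 ns window are ample.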